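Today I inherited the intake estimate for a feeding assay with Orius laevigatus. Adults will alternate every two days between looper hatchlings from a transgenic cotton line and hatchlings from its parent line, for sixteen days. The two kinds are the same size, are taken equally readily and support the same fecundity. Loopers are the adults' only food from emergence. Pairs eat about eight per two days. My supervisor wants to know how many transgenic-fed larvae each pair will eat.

Marking this estimate down just because the diet alternates would make it about three times too low. That discount belongs to schedules in which a rich food, such as moth eggs, takes turns with poor prey. The bugs then seem to coast on reserves through the short gaps, and a baseline from undernourished animals overstates their appetite.

Is there anything here to coast on? These adults get loopers in every period, and both kinds are equally nourishing and acceptable. They will enter each transgenic period in the same condition as the bugs that gave us the figure of eight.

So the ordinary calculation stands. Sixteen days contain four transgenic periods, and 4 × 8 gives 32 larvae per pair, half the 64 expected on continuous feeding. Dose should also be about half, provided the larvae are eaten equally completely. I will offer twelve per period, which means rearing 48 of each kind per pair, and do the routine survivor counts with predator-free dishes alongside. I am sending my supervisor the figure of 32.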